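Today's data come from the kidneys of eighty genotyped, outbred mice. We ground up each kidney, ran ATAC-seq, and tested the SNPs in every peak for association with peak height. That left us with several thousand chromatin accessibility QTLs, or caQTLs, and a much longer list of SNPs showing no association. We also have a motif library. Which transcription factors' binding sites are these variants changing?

You could compare all caQTLs with all other SNPs, but consider a podocyte factor. It acts in few peaks, so unrelated caQTLs and idle motif matches elsewhere swamp its signal.

Instead, ask the question one cell type at a time. Take a single-cell ATAC atlas of kidneys of the same age, from any mice, and list each cell type's open regions. Within the podocyte regions, compare your caQTLs with tested, non-associated SNPs from those same regions. Please underline that. With controls from everywhere, you would mistake ordinary podocyte motif content for a genetic effect.

Score both alleles, and call a motif altered when the scores differ by more than a cutoff, say 2, depending on your scale. Run Fisher's exact test on caQTL versus control and altered versus unaltered. Repeat for every motif and cell type, correcting across all combinations. Keep the pooled test for factors active throughout the kidney.

Evidence for the gain is still limited, so check that each hit's regions are preferentially open in cells expressing a matching factor.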